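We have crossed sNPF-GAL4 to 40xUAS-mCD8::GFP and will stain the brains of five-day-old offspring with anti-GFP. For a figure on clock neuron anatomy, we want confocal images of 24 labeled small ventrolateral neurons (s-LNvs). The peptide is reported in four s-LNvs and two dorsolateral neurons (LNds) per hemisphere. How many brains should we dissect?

GFP reports driver activity, which may reproduce only part of the peptide's pattern. With r labeled cells per hemisphere and a countable fraction f of hemispheres, each brain yields 2rf cells, so you need 24/(2rf) brains.

Assuming r = 4 and f = 1 gives three. However, sNPF-GAL4 rarely labels s-LNvs or LNds, even with this stained reporter: expect about zero in females and under 0.5 of each in males. Taking r = 0.3 gives forty males. Evidence is thin and covers one line, so first measure r in each sex, identifying cells by Timeless and PDF staining.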